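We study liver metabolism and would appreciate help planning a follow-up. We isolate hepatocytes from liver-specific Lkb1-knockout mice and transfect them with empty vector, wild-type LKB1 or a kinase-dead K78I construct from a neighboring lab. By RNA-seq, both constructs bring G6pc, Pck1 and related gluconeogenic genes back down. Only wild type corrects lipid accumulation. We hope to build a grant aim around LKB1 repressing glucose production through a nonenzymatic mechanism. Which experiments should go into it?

The aim depends on whether D194A also represses those genes, so test that first. Your borrowed mutant is reported to retain approximately 10% of wild-type activity. In tumor cells, K78I can return transcription almost to normal and restore anti-PD-1 sensitivity while appearing dead for growth control, whereas inactive D194A leaves transcription knockout-like. Your gluconeogenic genes may likewise need very little kinase. The uncorrected lipid could simply reflect a higher requirement.

1. Split each hepatocyte preparation among empty vector, wild type, K78I and D194A. Match transfection efficiency and LKB1 protein, and regard K78I as your low-activity condition.

2. Assay SIK and AMPK phosphorylation relative to vector. The 10% estimate may not hold for every substrate or expression level, and abundant protein from transfection could supply considerable activity. Mix decreasing amounts of wild-type lysate into knockout lysate to confirm that signals under a tenth of normal remain visible.

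3. Give lipid content, glucose output and transcription separate scores, dividing the mutant's difference from vector by wild type's difference from vector. Use log expression, restricted to genes with a clear wild-type response. Full repression can occur well below full activity, so these scores do not quantify the enzyme.

4. Let the two mutants decide the aim. Repression by both supports a nonenzymatic mechanism. Repression by K78I alone points to a sensitive catalytic one. An outcome that neither corrects probably demands more activity than K78I provides.

5. Before interpreting a failure, verify that the mutant reaches its usual location and associates with STRAD and MO25. Otherwise, you may have disrupted scaffolding along with catalysis. Also try constitutively active SIK in knockout hepatocytes, since rescue would add support for the catalytic route.

I cannot tell you the thresholds in hepatocytes from what happens in tumors. In your preliminary data, write that a hypomorphic allele restores gene repression but not lipid content, consistent with differing activity requirements, and that an inactive allele is needed to settle the role of scaffolding.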